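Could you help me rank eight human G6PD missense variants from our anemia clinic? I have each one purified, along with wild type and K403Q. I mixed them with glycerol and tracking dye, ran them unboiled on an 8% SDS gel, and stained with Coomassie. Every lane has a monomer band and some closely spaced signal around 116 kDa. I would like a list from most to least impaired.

Split the signal near 116 kDa into top, middle and bottom bands, and count excess top band against a variant. Active enzyme mostly dissociates here, to about 70% monomer. Impaired structural NADP+ binding can leave a distorted dimer that survives and runs slowly, so rewarding total dimer could reverse your list.

1. Incubate all ten proteins alike, for example at 850 nM in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C.
2. Divide each background-subtracted band by the sum of the three dimer bands and monomer.
3. Compare fractions with wild type over at least three independent runs, using one-way ANOVA and Dunnett's test.
4. Flag variants with raised top dimer and lowered monomer, provisionally placing the highest top fraction worst. Leave normal-looking variants tied until you have specific activity and thermostability.
5. Verify that full denaturation removes the shift, then confirm flags by activity and size-exclusion chromatography.

Not every lab sees this pattern, so check that K403Q separates from your own Coomassie wild-type baseline.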